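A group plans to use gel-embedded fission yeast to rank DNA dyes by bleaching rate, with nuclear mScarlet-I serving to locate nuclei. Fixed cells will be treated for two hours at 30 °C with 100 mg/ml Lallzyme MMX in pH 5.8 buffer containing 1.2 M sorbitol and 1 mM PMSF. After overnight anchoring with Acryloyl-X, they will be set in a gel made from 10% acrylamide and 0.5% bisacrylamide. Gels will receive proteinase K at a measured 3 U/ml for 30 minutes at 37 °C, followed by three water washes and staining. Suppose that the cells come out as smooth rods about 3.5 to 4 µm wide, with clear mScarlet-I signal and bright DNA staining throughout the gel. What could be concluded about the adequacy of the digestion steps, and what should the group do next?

Your cells would be about the normal width of fission yeast. In expansion microscopy, that would suggest an undigested wall was holding them back, but this gel contains no acrylate or other charged monomer, has no hydrolysis step and is well crosslinked. It should swell only slightly in water. Smooth rods of normal width are therefore expected whether the wall was completely removed or largely retained.

The surviving mScarlet-I does not show that proteolysis failed, either. Folded fluorescent proteins are fairly resistant to proteinase K, and the treatment is short. Inhibition by carried-over PMSF is implausible because it hydrolyses in water and would not meaningfully survive the overnight step, while the proteinase activity itself was measured. Proteases in the Lallzyme could have destroyed the marker, but the clear signal shows that enough survived.

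Conversely, bright DNA staining does not prove complete digestion, since small dyes can enter fixed cells through residual wall. What matters is whether your measurement needs complete digestion. Ranking bleaching rates requires immobilised nuclei that you can find and stain, and the observations show those throughout the gel. Residual wall has no expansion to distort. Remaining chromatin proteins might influence dye binding and bleaching, but every dye faces the same preparation, and the ranking would describe behaviour under those conditions.

You could therefore conclude that digestion is adequate for this purpose, although its completeness is unknown. The group should keep the preparation unchanged and proceed to the bleaching comparison. I am confident that the cell width is no sign of failure, and expect these gels to give a usable ranking.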